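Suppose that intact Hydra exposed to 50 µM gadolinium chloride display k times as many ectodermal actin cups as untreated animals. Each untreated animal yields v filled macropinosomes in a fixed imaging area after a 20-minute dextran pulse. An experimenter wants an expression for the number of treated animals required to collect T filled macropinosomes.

The factor k was measured on cups, whereas T counts finished vesicles. If cups start at rate r, last for time τ and close with probability p, their steady-state number is rτ and vesicle production is rp. Writing treated-to-control ratios, the vesicle gain is k × (p ratio)/(τ ratio), so longer lifetimes or failed closures can cancel k entirely. Gadolinium indeed gives no detectable vesicle gain here, although the evidence is limited and the cause is unresolved. Use T/v animals, since T/(kv) would supply only about T/k vesicles. Revise this only after comparing retained dextran in treated and control animals.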